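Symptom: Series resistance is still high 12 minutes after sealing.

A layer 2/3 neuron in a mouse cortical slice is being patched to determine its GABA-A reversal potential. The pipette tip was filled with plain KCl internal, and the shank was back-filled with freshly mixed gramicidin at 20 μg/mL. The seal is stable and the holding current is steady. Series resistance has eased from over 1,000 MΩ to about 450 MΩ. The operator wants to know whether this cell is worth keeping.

Keep the cell and allow the usual 30–60 minutes from sealing.

A long wait becomes wasteful in blind cortical recordings from living mice when warm, fresh gramicidin at 80 μg/mL is present right at the tip. Under those conditions, good patches open in about 10 minutes, and experience suggests that any remaining above 100 MΩ should be abandoned.

Here the tip was loaded with plain internal. Gramicidin must diffuse through that solution before it can reach the membrane, and it starts from a lower concentration. Gradual access is expected in this ordinary slice arrangement, and quitting now would discard a cell that is behaving normally.

Continue delivering −10 mV test steps every minute or so. Divide 10 by the transient amplitude in nA to follow series resistance in MΩ, and begin measuring when it stabilizes within your normal acceptance range. Watch for an abrupt, sustained shift of the GABA-A reversal potential toward 0 mV, which signals rupture with a high-chloride pipette. Replace the pipette if that happens, if the seal deteriorates, or if access remains inadequate at the end of the full allowance.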